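A crisp band on an immunoblot can represent a minority of the protein sought. With one doubly tagged receptor, antibody to the HA tag sees only the immature form, while antibody to the other tag reveals the dominant mature form too. Nobody knows why. Evidently, success with one form doesn't certify a detector for the others.

**Exercise**

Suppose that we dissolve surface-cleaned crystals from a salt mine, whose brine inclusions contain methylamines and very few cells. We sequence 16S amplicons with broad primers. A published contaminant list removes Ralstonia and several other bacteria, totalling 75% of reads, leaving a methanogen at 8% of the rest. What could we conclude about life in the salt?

**Solution**

The filter has visibly worked on one category, which tempts us to trust it for all. But categories that it cannot recognise give no warning. The deleted bacteria are the crisp band, and any archaeal contaminants are the unseen mature receptor. Contamination may thus be underestimated, and a methanogen with just 2% of the original reads promoted to a prominent inhabitant.

Its origin is unresolved, even with methylamines available as food. Archaea, methanogens among them, are found in extraction blanks, but the bacteria-centred work behind the lists leaves them out. Our second antibody must therefore be a set of sequenced controls, since another list would probably share the gap. Process the final crystal rinse, dissolving water, extraction blanks and no-template reactions with the same archaea-detecting primers. Claim probable residence only if the exact variant recurs across crystals and is absent from these.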